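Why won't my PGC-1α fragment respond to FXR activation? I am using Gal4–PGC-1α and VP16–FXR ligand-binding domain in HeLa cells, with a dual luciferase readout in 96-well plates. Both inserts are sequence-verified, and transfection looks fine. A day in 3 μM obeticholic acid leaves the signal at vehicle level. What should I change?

The usual first move is more agonist, but even strong stimulation can leave this pair flat in HeLa cells without added RXR. FXR can need its heterodimer partner despite Gal4 anchoring the bait to DNA. Cotransfect plain RXRα, with no Gal4 or VP16 fusion, trying 0, 2, 5 and 10 ng per well at constant total DNA. Give every condition its own vehicle wells, calculate fold change from firefly/Renilla, and keep the smallest amount that works repeatedly. This is not established for every fragment, so the zero wells are your check.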